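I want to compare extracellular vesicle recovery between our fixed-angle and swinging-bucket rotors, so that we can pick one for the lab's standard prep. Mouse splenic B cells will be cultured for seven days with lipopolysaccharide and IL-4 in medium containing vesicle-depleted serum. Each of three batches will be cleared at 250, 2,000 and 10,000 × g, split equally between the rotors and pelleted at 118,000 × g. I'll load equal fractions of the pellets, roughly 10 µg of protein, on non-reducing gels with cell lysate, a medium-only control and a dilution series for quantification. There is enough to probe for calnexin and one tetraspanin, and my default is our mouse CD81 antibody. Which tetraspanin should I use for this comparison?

The marker must be present on vesicles from these cells, be detectable in the available material, and give a signal proportional to the amount recovered.

Expression comes first. CD81 is part of the CD19 co-receptor complex, is broadly expressed on mouse B cells and is sorted into vesicles, so it is expected in these pellets. CD9 varies more with B-cell subset and differentiation, while CD63 is largely endosomal and runs as a glycosylated smear that is harder to quantify. Neither offers an evident advantage.

Seven days with lipopolysaccharide and IL-4 will change the cell population and could alter the CD81 content per vesicle. However, each batch is split after clearing, so both rotors receive the same mixture. Loading equal fractions then preserves differences in recovery that loading equal protein could hide. Roughly 10 µg should suffice, non-reducing conditions preserve the disulfide-dependent epitope, and the dilution series will establish whether the bands fall in the quantifiable range.

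Other material could also contribute signal. Residual serum vesicles are covered by the medium-only control, and calnexin will flag endoplasmic reticulum debris from dying cells. The cultures will also secrete immunoglobulin, which the medium-only control lacks. On a non-reducing gel, intact antibody runs at 150 kDa or above, far from CD81 at about 22 to 26 kDa, but free light chain runs near 25 kDa. This matters only if detection uses an anti-mouse secondary that recognizes light chains, and it would affect a mouse-raised CD9 antibody equally, so it gives no reason to switch markers.

Finally, one tetraspanin cannot represent every vesicle, but the recovery of CD81-positive vesicles from identical starting material is a reasonable basis for choosing a rotor.

Use CD81 and run the comparison as planned. If the antibody was raised in mouse, rather than simply directed against mouse CD81, detect it with an Fc-specific secondary.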